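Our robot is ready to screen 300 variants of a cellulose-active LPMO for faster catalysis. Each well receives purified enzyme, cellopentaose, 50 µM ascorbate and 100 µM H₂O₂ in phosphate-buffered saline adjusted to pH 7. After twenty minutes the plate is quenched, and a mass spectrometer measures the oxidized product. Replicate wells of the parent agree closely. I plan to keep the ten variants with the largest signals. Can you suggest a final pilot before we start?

Make the pilot a buffer comparison, because your winners might simply tolerate phosphate better. For certain LPMOs it makes copper reduction roughly ten times slower and brings inactivation forward. A twenty-minute signal cannot separate those effects from faster catalysis. The evidence covers few enzymes, so begin with your parent and several variants.

Plate them in your saline, in MOPS and in Bis-Tris, matching pH, temperature and added salt. Quench replicate wells at intervals from seconds to twenty minutes, using about 50 nM enzyme or whatever resolves the early slope. Score that slope and total turnover as separate traits. In spare wells that have stalled with peroxide and substrate left, dispense more enzyme. New product points to inactivation.

Add an ascorbate series from 25 to 800 µM and a separate cellopentaose series. Because one reduction fuels many cleavages, inhibition appears only when re-reduction cannot keep up. Look for buffers diverging at the low ends. Distrust high-ascorbate endpoints, where released copper can generate extra peroxide.

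Then rank on initial slopes where reduction is not limiting, and retest hits in their intended buffer.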